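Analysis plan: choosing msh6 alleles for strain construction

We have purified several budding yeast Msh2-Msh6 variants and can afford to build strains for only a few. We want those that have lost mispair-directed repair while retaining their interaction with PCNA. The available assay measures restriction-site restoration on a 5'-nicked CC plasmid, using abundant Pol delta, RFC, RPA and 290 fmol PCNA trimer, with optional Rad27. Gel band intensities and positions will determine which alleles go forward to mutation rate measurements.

Each variant will be tested at about 380 fmol, or 1.3 moles per mole of PCNA trimer, both without nuclease and with 5 pmol Rad27 per 10 µL. Controls will be the polymerase mix alone, the mix with Rad27, and wild type under both conditions.

Ranking on yield alone would mislead us. Pol delta generates product by strand displacement, identifiable by one slower, flap-bearing fragment. A slight excess of wild-type Msh2-Msh6 over PCNA nearly erases this product until a nuclease is supplied. Suppression requires PCNA interaction but not mispair binding, so a PCNA-binding mutant can look productive simply because displacement continues.

We will first confirm by titration that wild type gives this fall and recovery. We will then select variants that suppress without nuclease, lose suppression with excess PCNA, and fail to recover mature product with Rad27. Recovery will be calculated against each variant's own no-nuclease lane, never against the polymerase mix.

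Variants that retain the slow fragment will be set aside as possibly PCNA-defective or inactive. Normal bands alone will not count as mismatch-directed repair, since Rad27 can produce them unaided. These assignments remain provisional for living cells.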